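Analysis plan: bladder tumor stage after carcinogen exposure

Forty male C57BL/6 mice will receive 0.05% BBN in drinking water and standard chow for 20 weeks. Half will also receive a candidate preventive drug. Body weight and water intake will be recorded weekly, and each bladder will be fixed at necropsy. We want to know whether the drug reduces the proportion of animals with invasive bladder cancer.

Bladder histology alone would mislead in BALB/c females on this dose and chow, where invasive cancer of the renal pelvis or ureter is the likeliest cause of wasting and early death. Our animals are C57BL/6 males, whose expected tumor site is the bladder, so the standard analysis applies.

A pathologist blinded to treatment will stage each bladder. For each arm, we will divide mice with invasive cancer by mice examined, report a 95% confidence interval, and list early deaths. We will compare the arms with Fisher's exact test.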